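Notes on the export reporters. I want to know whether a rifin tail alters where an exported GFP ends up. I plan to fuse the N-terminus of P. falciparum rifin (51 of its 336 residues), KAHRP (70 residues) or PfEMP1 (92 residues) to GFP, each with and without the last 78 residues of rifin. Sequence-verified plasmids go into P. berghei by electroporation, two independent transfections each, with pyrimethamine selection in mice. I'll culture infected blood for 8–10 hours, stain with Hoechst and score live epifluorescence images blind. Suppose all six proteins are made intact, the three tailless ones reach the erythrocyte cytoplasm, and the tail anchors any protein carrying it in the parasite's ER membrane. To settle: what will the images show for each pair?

If I ended up with a wrong answer despite good controls, where would it have crept in? One candidate is the missing middle of rifin, which might contain something needed for export. But the tailless rifin reporter lacks that region too and is exported, so its 51 residues suffice. The KAHRP and PfEMP1 pairs likewise differ only by the tail. Truncation limits what I can say about full-length rifin, but cannot explain a difference within a pair.

The other candidate is mistaking ER for the parasitophorous vacuole by epifluorescence, especially in crowded late stages. That could blur the exact compartment, but would hardly disguise a fluorescent erythrocyte as an empty one. Trophozoites with a clear Hoechst-stained nucleus should show the distinction well.

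I therefore expect the same result for all three pairs. Tailless rifin, KAHRP and PfEMP1 reporters will give GFP throughout the erythrocyte cytoplasm, possibly with puncta and some signal in transit within the parasite. Each tailed partner will stay inside the parasite, as a ring around the nucleus with reticular extensions, leaving the erythrocyte cytoplasm essentially dark. The tail will thus visibly change the destination, whichever N-terminus it accompanies.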